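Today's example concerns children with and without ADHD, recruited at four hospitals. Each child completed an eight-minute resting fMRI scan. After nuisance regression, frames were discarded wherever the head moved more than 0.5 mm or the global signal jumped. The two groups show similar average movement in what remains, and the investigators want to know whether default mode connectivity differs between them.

That similar average tells you less than it seems to. Scrubbing removed the largest movements before anyone took the mean, and the mean does not count missing frames. Connectivity can be unrelated to it while still depending on how much of each child's scan survived.

So we test three quantities: mean displacement, frames scrubbed and proportion retained. With equal scan lengths, the last two give the same answer. Within each hospital, correlate each quantity with every connection across children. Then permute the quantity to see what chance produces, and calculate the area shared by the observed and null densities. The conventional target is above 95% for each.

Suppose motion passes and data loss fails. That counts as a failure. Reconsider denoising, inspect the scans, and exclude extreme cases, such as retention more than three interquartile ranges below the first quartile. Then repeat every check. If passing requires removing many children, improve the denoising instead. Make these decisions before comparing diagnoses, and report the overlaps before and after any exclusions.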